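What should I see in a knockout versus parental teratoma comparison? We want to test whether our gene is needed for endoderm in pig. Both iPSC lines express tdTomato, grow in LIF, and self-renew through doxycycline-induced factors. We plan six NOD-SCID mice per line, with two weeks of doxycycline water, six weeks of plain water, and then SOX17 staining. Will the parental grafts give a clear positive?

Best answer: Your schedule assumes that a short push will leave the grafts able to continue alone. But cells that need a signal in the dish can go on needing it after they settle in a host, and then the time allowed for maturation becomes time spent losing tissue.

With pig cells like these, tumors may be barely detectable at two weeks. Even large ones can start shrinking about three days after doxycycline stops and be half as wide by a week, probably because the transgenes were still sustaining them. Whether they vanish altogether is unknown, but you risk having little to stain in either group. Missing SOX17 would then say nothing about your gene.

Instead, give 2 mg/mL doxycycline from injection until each tumor is close to 10 mm, within humane limits. Budget roughly seven weeks, though that figure comes from just one line. Then switch to plain water, measure every day, and harvest after seven days, when all three germ layers can already be detectable. Go earlier if a diameter halves or hits 5 mm. Use the same rule for both genotypes, and count SOX17 only in tdTomato-positive cells.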